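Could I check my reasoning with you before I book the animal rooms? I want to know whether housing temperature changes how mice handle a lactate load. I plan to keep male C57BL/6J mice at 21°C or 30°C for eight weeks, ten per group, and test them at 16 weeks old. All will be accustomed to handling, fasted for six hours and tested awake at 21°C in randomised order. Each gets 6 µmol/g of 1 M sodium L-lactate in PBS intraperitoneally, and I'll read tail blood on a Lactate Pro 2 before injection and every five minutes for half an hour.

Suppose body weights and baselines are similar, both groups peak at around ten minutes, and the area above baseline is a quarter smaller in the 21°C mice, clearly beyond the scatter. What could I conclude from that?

Let's start with what we're borrowing. The meter was designed for human capillary blood, and relies on a reasonably normal haematocrit and a freely flowing drop that represents the circulation. Mouse blood is similar enough, and 6 mmol/kg spread through body water adds roughly 10 mM at most, within range. Any proportional bias shared by both groups cancels.

A mouse tail is less like a fingertip, because it constricts to conserve heat. Could poor flow explain the gap? We'd need a sizeable difference between groups, yet both should be constricted at 21°C, and matching baselines and peak times argue against it. We should still sample without squeezing.

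Next, 21°C is familiar to one group and an acute cold challenge to the other. Shivering and adrenergic drive could alter lactate turnover appreciably. Similar baselines argue against a large surge in production, and a different response to the same room is itself an effect of housing history. It does limit how far we generalise, so let's fix the time spent at 21°C, including the fast.

We could conclude that housing at 21°C gives about a quarter smaller blood lactate excursion when both groups are tested at 21°C. Faster disposal is the likeliest explanation, but establishing that, or crediting brown fat, would need tracers. Testing at 30°C too would show whether the difference persists without cold.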